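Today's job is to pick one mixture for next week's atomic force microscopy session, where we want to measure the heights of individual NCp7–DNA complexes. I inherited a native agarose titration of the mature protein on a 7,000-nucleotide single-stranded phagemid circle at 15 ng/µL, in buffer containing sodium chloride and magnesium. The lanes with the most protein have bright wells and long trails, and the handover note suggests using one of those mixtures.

Ordinarily I would take the most retarded sample as the most fully bound, but here that would send clumps to the microscope. Wells and trails indicate particles that have fused. A single circle condensed by NCp7 should run ahead of naked DNA, because shrinking the coil more than compensates for the protein's mass and charge.

Adjusting the ratio alone may not help, since absolute concentration matters too. Multiplying ng/µL by three gives about 45 µM nucleotides in the inherited reactions. I will dilute both partners fifteenfold in fresh reactions, giving 3 µM nucleotides, and titrate around 300–375 nM protein, which is one per 8–10 nucleotides.

I will keep NaCl at 100 mM and magnesium at 1 mM, pH 7.4, and stop after 30 minutes at 37 °C. Less salt, surplus protein or longer waiting would encourage fusion. So would linearized template, which I will look for in the protein-free lane.

The mixture to image is the one with the fastest distinct band and least trailing. The microscope can then confirm whether its particles are separate.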